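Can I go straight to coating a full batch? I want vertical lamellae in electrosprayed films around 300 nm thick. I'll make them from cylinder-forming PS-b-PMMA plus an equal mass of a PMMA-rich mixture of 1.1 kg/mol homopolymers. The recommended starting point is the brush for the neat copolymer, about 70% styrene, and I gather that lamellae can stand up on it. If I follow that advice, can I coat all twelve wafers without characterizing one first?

No, check one first. Lamellae in these blends can stand vertically through the entire film on a brush near 69% styrene, but their orientation can also be mixed, depending on composition. Neat copolymer rules won't tell you which you'll get, since they put vertical lamellae at 55–60% styrene and can mispredict films with this much very short homopolymer.

Coat one piece using your exact blend, thickness and anneal. Run GISAXS and examine a cleaved edge by SEM, because a top view can hide misoriented material underneath. Coat the twelve wafers once that piece shows upright lamellae from substrate to surface.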